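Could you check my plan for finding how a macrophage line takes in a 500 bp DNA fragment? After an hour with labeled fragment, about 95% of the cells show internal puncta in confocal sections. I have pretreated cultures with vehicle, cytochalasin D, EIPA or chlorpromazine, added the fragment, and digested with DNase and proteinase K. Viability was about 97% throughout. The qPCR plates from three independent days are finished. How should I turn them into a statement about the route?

Use the ordinary comparison with vehicle. Inhibitor assays can mislead when only about 1% of cells take up DNA, because slight membrane damage among the rest can admit enough to swamp any inhibition. In your cultures 95% already internalize it, so a few leaky cells should contribute little.

Normalize the fragment to a genomic reference, divide each treated value by that day's vehicle value, and report the ratios with their spread. Read reproducible decreases as reduced uptake. Agreement between EIPA and cytochalasin D would support macropinocytosis, while a chlorpromazine effect needs confirmation with a second clathrin inhibitor.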